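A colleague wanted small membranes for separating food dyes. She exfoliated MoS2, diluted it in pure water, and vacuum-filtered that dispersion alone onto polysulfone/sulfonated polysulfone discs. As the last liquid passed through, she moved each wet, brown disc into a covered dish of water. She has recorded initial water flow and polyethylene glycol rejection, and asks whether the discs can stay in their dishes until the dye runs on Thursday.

Her storage plan is sound, and she should keep the discs wet.

There is a related preparation for which going straight into water is risky. When a coating is built by dipping this support alternately in a polycation and MoS2, electrostatic attraction may be too weak to hold the fresh film, and it can peel. Those membranes benefit from about 10 minutes at 60 °C before immersion. They tolerate the treatment because the polycation acts as a spacer between the sheets.

Her discs were made by filtering MoS2 alone. They have no dipped polycation layers, and nothing would hold the sheets apart once the water left. Drying would restack them irreversibly and sacrifice much of their permeability.

She can therefore go ahead as planned, keeping the surfaces covered with water while mounting them. On Thursday she should calculate permeability as permeate volume divided by the product of area, time and pressure, and repeat the steady-state polyethylene glycol measurement as a routine integrity check. If both agree with her initial readings, the dye runs can begin.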